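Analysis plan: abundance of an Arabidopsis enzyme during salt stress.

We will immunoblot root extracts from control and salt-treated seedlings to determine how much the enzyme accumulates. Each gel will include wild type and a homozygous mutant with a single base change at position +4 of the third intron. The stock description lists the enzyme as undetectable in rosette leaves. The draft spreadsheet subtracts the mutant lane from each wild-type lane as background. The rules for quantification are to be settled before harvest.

The mutation lies outside the two nearly invariant donor bases, and its blank comes from leaves, whereas we are sampling roots. With all coding exons present, roots may make enzyme through correct splicing or an in-frame skip. We therefore anticipate a mutant band under both treatments. Subtracting it would remove real signal and distort the fold change, so that step is withdrawn.

Roots from a validated deletion line will define background instead. All three genotypes, with and without salt, will be extracted in denaturing buffer, run on one membrane and probed for total enzyme. We will check beforehand whether a skipped product would retain the epitope.

A band found in wild type and the +4 mutant but missing from the deletion will be scored as enzyme. One found in every genotype will be flagged as probable cross-reactivity. For each treatment we will report:

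Residual fraction = (mutant signal / mutant loading control) / (wild-type signal / wild-type loading control).

We will describe the +4 line as lacking detectable enzyme in roots only if its lanes match the deletion.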